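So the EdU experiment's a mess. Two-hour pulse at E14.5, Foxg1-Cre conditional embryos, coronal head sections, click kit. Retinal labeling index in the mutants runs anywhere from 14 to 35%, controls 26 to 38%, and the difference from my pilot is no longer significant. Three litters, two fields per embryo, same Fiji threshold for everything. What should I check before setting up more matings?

Check recombination in each mutant first. Foxg1-Cre acts mainly in nasal retina, and its extent varies with background and floxed allele. Coronal sections run roughly from nasal to temporal as you cut back through the eye, so two fields could sample deleted tissue in one embryo and largely normal tissue in another. That would fit mutants ranging from clearly low to control values. Stain adjacent sections for your protein, or probe the floxed exon, and see whether the high-index fields retain expression. If so, recount deleted and spared regions separately against matched control positions.

Next, look at field placement. At E14.5, central retina has many more postmitotic cells than the periphery, so EdU over total DAPI shifts with location. Count blind within the neuroblastic layer at matched positions, using three or four sections and roughly 1,000 nuclei per embryo.

Then plot the values by litter and staining batch. If mutants and controls move together, suspect staging, injection or click efficiency, and include litter in the model, with the embryo as your unit. A fixed threshold only works if brightness is comparable, so hand-count a few of the highest and lowest images. Dim EdU in nearby mesenchyme points to delivery or detection. For detection problems, restain spare sections together with freshly made buffer additive and set thresholds relative to background.

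Also check what your controls are. The original Foxg1-Cre is a knock-in that removes one Foxg1 copy, so you want Cre-positive controls, ideally including some with no floxed allele. It can also recombine ectopically, which a deleted-allele PCR on tail DNA will help flag.

If you still need matings after recounting, cut horizontally so that nasal and temporal retina appear in the same section, and size the cohort from the new variance, since small pilots tend to overestimate effects. If well-deleted regions match controls, the pilot may have been chance.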